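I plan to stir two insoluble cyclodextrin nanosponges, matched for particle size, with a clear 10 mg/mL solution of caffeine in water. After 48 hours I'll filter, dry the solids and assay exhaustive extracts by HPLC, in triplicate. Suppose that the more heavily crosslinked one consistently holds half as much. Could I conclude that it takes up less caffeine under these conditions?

Best answer: Many would worry about polymer fragments inflating the assay, but HPLC lets you separate them from caffeine.

Your plan resembles ones in which an insoluble host is judged by what it collects from a liquid that barely dissolves the guest. Probably only dissolved molecules can enter, so the host may look poor because it was undersupplied. With a poorly water-soluble drug, soaking a tolerant nanosponge in concentrated ethanol solution and filtering can give about ten times the loading obtained by stirring in water and freeze-drying the supernatant.

That explanation requires undissolved drug, and you have none. Your caffeine is all in solution at 10 mg/mL, and filtering keeps the loaded particles. So yes, the conclusion would be sound. Load both polymers from water as planned, and report caffeine mass as a percentage of carrier mass.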